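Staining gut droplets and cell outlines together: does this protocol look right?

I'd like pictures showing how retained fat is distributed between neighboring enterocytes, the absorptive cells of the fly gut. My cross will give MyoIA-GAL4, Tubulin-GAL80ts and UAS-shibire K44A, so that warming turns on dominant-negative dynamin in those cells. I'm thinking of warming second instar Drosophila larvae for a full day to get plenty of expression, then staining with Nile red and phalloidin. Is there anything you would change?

Best answer: Shorten the induction to about 6 hours. In the larvae you describe, droplets are increasing at 3 hours and fill most of the posterior midgut at 6, but by 24 they are nearly gone. You would be outlining mostly empty cells.

Run a pilot this way:

1. Rear at 18°C, then move second instars onto prewarmed food at about 29°C. Treat these temperatures as starting conditions.
2. Move driver-only larvae in exactly the same way, to reveal effects of warming itself.
3. Put dye in the food. If larvae stop eating, you cannot assign later changes to lipid transport alone.
4. Stain both groups with Nile red at 0, 6 and 24 hours.
5. If only the K44A guts fill and empty, use 6 hours.
6. For the real pictures, stagger the transfers so that everyone has the same induction time, and stain siblings at harvest to confirm loading.

Comment from the asker: How much can I trust six hours? And what if my pilot doesn't look like that?

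Reply: It gives heavy loading in this system, resembling guts that lack lipoproteins. It isn't necessarily the maximum, and the reason for the later emptying hasn't been pinned down, so let your pilot overrule it.

If nothing accumulates, first try 3 and 12 hours and check that the transgene is expressed. If the controls change just as the K44A guts do, examine temperature, food and larval stage before crediting dynamin. If your K44A guts stay loaded above controls at 24 hours, you can use the later harvest. Unless the pilot shows you a better window, take your pictures at 6 hours.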